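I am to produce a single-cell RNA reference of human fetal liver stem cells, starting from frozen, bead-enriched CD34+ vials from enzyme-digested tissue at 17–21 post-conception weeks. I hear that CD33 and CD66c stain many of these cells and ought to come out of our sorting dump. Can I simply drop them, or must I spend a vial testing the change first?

I should drop both now, with no preliminary test. Their broad expression is established for exactly this material, and omitting them is the default. Keeping either would discard much of the CD34+ population before sequencing, and no later analysis could restore those cells to my reference.

Whether the discarded cells would include true engrafting cells is unresolved, since the markers might sit mostly on progenitors. I don't need that answer to avoid the risk. I can select live CD34+CD38−CD45RA− singlets that express CD90 and CD49f, and record CD33 and CD66c on separate detectors. I won't annotate positive cells as myeloid-committed on that staining, because commitment takes functional evidence.

I also need to read the ingredients of any upstream depletion kit, which could remove the same cells before they reach the sorter.

It is excluding with these markers that would cost me vials. I would have to show negligible loss of phenotypic stem cells, repeat that in a second donor and check recovery from a small depletion. I'll take both out and book the sort.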